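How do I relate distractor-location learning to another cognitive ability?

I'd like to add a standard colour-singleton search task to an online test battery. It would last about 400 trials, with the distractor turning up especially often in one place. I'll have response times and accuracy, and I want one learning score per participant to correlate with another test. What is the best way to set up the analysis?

The usual score is S, rare-location minus frequent-location response time, but expect it to rank people poorly despite a robust group effect. Removing outliers cuts its split-half reliability by roughly two thirds and leaves two-month stability near zero, with the frequent location usually changed. Switching to accuracy won't rescue it.

Include distractor-absent trials so that you also have capture, C, which is rare-location minus absent time. From the same trials, S and C correlate at about .6, and the noise in their common mean could account for much of that.

Your main job is estimating reliability for S, C and the other test, Y. Average 5,000 random split-half correlations and apply 2r/(1+r). Repeat without the bivariate outliers identified by the minimum covariance determinant on odd versus even scores, and report both versions.

Then compare √(reliability of S × reliability of Y) with the smallest correlation you can detect. If it falls short, work on the measure first, starting with more trials, although that isn't an established fix. If it is comfortably higher, recompute S and C from disjoint halves of the rare-location trials and report the raw correlation alongside r(SY given C) = (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].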